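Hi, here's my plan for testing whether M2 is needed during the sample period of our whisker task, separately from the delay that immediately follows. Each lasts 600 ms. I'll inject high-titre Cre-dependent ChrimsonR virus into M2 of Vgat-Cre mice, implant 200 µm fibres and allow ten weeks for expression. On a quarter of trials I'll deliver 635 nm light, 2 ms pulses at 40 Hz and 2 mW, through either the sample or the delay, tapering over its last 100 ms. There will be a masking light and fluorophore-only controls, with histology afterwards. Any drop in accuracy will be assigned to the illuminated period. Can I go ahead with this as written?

What must be true to assign a deficit to the illuminated period? M2 has to recover almost as soon as the light ends. That matters most for the sample, because the delay follows with no gap.

Could the light itself mislead you? Heating should be slight with 2 mW red pulses at an 8 percent duty cycle. Mice can see some red light, but the mask and fluorophore controls cover that. Rebound firing is possible, and a taper normally reduces it.

But where does confidence in brief, tapered silencing come from? Largely from interneurons expressing ChR2, often at steady transgenic levels. There, firing tracks the light and falls as it dims. Does that carry over? ChrimsonR closes more slowly, over roughly 15 ms or more, and your pulses are 25 ms apart. At modest expression I would accept that. Here, high titre and ten weeks could produce very heavy expression. Even a small remaining fraction of open channels might then keep interneurons firing. The dim end of the taper might still drive them almost fully. Strong sustained inhibition can also leave the circuit slow to recover.

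What would that do to the result? Sample illumination could suppress M2 into the delay. You would then see a sample deficit even if only the delay mattered. Would your checks reveal it? No. Fluorophore controls have no opsin, and histology cannot show timing. I can't say the overrun will happen or how long it would last. I consider it a real risk, and it bears directly on your central comparison.

I would not go ahead as written. First record M2 units in a few mice at the same titre, expression time and light settings, and measure recovery after the taper. If firing is not back to baseline by delay onset, reduce the titre until it is. Then I would trust the assignment to periods.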